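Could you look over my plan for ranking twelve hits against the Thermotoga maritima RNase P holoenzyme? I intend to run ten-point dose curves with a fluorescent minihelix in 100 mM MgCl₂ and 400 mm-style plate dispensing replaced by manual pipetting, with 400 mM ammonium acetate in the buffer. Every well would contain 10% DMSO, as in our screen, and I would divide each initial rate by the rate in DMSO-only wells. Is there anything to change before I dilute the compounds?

Go ahead at 10% DMSO. The solvent becomes a problem when this enzyme is moved to a pre-tRNA mimic in lower Mg²⁺ and salt, where bench experience puts the limit near 2%. You are staying with the minihelix in high Mg²⁺ and salt, and that reaction keeps its full activity up to 30%, so you have no reason to remake stocks in PEG 200. Dilute the compounds in DMSO, deliver the same volume to every well, normalize to your DMSO-only controls and fit the twelve curves as planned.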